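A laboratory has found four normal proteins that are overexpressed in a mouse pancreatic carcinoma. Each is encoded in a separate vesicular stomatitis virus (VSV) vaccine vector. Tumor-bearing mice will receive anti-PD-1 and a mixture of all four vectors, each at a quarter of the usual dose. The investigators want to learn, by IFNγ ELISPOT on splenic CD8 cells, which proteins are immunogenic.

Most people would collect spleens 7 to 10 days after dosing, when antiviral T cells peak. However, a self-antigen response can keep growing while the antiviral response contracts. At a quarter dose, a useful antigen may be undetectable on day 10 and positive weeks later.

Base the decision on a harvest about 30 days after the last dose, and use a day 10 cohort only to describe kinetics. Assign dates beforehand and record deaths, since survivors can inflate late averages. At both times, include blockade alone and an irrelevant-antigen vector matched for total dose and anti-PD-1.

Stimulate purified CD8 cells with candidate peptides, a vector peptide, the carcinoma, and an unrelated tumor. Net spots per million equal (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Keep antigens whose specific responses exceed same-day vector controls. Before discarding any, retest it alone at full dose, again harvesting late.

Evidence for this delay is narrow, so day 30 is a starting point. Sample later if counts are borderline but climbing.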